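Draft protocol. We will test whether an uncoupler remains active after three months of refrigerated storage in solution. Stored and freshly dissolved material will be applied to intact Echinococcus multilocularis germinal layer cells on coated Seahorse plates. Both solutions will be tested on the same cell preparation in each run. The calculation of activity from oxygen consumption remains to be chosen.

Comments. Variation between preparations is no obstacle, since both solutions share one.

Take care if the calculation uses a chemically imposed zero. When the chemical fails to stop the process, subtracting that zero erases genuine activity. The default here is rotenone plus antimycin A, and its failure would leave a denominator so small that noise could pass for a change during storage.

One laboratory finds these intact cells unresponsive to the pair, yet responsive to uncouplers. Nobody knows why, and the leftover consumption cannot be presumed non-mitochondrial. Complete the protocol as follows.

1. Compare the inhibitors with vehicle, checking the stocks on mammalian cells. If only the mammalian cells respond, omit the injection and subtraction.
2. Record baseline and add oligomycin to 1.5 µM.
3. Inject dilution series of stored and fresh material into separate wells, alongside FCCP and solvent controls.
4. Express each rise as a fraction of that well's immediately preceding rate, and compare the concentration curves.
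5. Confirm loss of membrane potential by treating cells for one hour, staining with 0.1 µM TMRE for 30 minutes, washing and imaging.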